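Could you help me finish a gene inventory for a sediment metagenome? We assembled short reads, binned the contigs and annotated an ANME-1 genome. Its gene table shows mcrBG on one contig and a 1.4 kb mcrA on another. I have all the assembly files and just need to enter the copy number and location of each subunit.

Your table may undercount mcrA. Some ANME-1 have a truncated extra copy, while the 1.7 kb operon copy survives assembly only as an unannotated scrap. Translate the DNA between mcrG and the contig end in all six frames and compare it with full-length McrA. Also look for XerC/XerD-type integrases on both sides of the short gene. Finding both supports two probable loci, one in mcrBGA and one truncated. With too little DNA to search, enter "unresolved." Only MAGs support this pattern so far, so verify the junctions with reads.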